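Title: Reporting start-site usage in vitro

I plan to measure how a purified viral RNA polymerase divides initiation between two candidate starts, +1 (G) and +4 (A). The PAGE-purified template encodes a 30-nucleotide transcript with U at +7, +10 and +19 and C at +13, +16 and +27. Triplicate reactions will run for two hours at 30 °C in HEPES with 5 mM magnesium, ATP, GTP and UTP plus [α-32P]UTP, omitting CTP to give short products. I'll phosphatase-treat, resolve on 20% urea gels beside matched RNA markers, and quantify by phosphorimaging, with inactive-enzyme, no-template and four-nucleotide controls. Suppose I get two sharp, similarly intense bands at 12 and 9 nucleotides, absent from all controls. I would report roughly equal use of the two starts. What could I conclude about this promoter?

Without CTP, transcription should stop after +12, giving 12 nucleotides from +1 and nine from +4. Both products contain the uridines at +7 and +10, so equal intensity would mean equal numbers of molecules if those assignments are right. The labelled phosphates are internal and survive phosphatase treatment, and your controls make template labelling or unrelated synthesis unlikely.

Those assignments assume that every polymerase stops before +13. Where would one end up if it got past? The next C is at +16, so a chain begun at +4 would stop at +15. It would be 12 nucleotides long, with the same two labelled uridines. Both sharp bands could therefore come from +4 alone, and both would still be absent from all your controls.

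Such leakage needs only misincorporation or a trace of CTP in another stock. It becomes more likely with long incubations and concentrated nucleotides, and less likely with brief reactions and purer stocks. It confuses the assignment when two stops are as far apart as two starts; with other spacings, the leaked product runs at its own length. Here both gaps are three nucleotides, and the enzyme has two hours. I cannot tell how much it leaks, but the result supports initiation at +4 while leaving the +1 share anywhere from zero to about half.

Report that range until you have run one otherwise identical set of reactions, including the inactive-enzyme control, with [γ-32P]ATP as the sole label and no phosphatase. Only chains beginning with A retain this label, so signal in the longer band reveals read-through. If its long-to-short ratio matches the body-labelled ratio, +4 explains both bands. Only an excess in the body-labelled ratio supports initiation at +1.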